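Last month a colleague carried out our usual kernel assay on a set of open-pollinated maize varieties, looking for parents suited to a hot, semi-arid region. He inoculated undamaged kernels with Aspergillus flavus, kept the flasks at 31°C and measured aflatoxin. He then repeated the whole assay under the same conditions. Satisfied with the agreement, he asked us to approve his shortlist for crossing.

The repeat confirms his ranking only at 31°C. Four degrees higher, the fungus can still make abundant aflatoxin, and a resistant variety may do no better than a susceptible one. Approval should wait until he has assayed the shortlist and checks side by side at 31°C and 35°C, or an upper temperature supported by regional records. He should change nothing else and advance the varieties with the lowest worst-case mean toxin. This loss is documented in very little material, so his varieties may hold up, but he has yet to show it.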